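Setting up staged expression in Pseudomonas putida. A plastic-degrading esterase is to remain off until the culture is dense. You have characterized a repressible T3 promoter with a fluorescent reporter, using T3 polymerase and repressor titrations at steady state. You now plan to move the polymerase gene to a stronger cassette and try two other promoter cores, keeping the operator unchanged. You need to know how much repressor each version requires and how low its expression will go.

Likely difficulty: The stronger versions may never reach the original off level. T3 belongs to the T7 family, whose repressed promoters in E. coli leak in proportion to drive. Solving an ordinary binding curve for the required repressor can therefore promise an off state that no dose achieves.

Action: Define drive as x = T/K_A, relative polymerase over the core's activation constant, and use

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Estimate maximum α, background β, exponent m and K_A from your T3 titration without repressor. Estimate K_R and n from the fall with repressor R, and take δ = (floor − β)/x from the level portion. For each new core, measure only K_A, using unrepressed cells at subsaturating polymerase.

Calculate β + δx first. If it exceeds your tolerance, lower the drive or change and recharacterize the operator. Otherwise, solve the full equation for R.

Check: Transfer to this host is an assumption. Under saturating repressor, measure contrasting cores at two polymerase levels and confirm that background-subtracted output is proportional to x.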